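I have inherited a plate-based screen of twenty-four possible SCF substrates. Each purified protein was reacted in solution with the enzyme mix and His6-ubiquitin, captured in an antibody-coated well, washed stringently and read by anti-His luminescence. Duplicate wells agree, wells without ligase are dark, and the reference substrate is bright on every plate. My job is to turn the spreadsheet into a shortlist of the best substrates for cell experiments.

Every signal here required a substrate to accept His6-ubiquitin. That tag can suppress one substrate severely and spare the next, and the damage happens during the reaction, whatever instrument reads it. The bright reference cannot clear the other wells. I can keep ligase-dependent hits as positives, but their order and the dim wells remain open.

Untagged ubiquitin would be invisible to anti-His, so I also need a different readout.

1. I will set up each candidate at 0.2 µM with 75 µM untagged ubiquitin, 170 nM E1, 0.25 µM E2, 50 nM neddylated SCF and 5 mM Mg-ATP at 30°C, alongside wells lacking ligase.
2. Cdc34 and UbcH5b get separate plates, since speed and product type can differ. If UbcH5b is sluggish, I can use 1 µM E2 and 150 nM ligase throughout its plate.
3. I will transfer aliquots into SDS sample buffer at 0, 2, 5, 15, 45 and 90 minutes and blot with substrate antibodies.
4. From unsaturated, unmodified bands U, I will compute 1 − U(t)/U(0) and shortlist by initial ligase-dependent rate within each E2.
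5. To interpret the dim wells, I will pair tagged and untagged reactions for those candidates and the reference, holding ubiquitin concentration, E2 and all else constant.

Recovery confined to a candidate means the screen undersold it. A similar rise in the reference points to a general tag or stock problem. If neither rises and the candidate is also weak by blot, I will investigate E2 choice, folding, binding and priming.

Flag-ubiquitin would preserve the plate readout, but I would have to validate it against untagged ubiquitin for all twenty-four proteins. Nor can I correct the spreadsheet numerically, because the evidence for this bias is slim and qualitative. The shortlist will wait for the new rates, and the cell work will test whether they matter biologically.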